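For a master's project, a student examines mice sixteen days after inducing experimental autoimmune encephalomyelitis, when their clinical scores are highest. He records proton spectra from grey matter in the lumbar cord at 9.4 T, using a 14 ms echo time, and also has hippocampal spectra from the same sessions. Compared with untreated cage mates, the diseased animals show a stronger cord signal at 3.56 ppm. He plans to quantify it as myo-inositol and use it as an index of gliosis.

Question 1. What must he settle before fitting anything?

He must ensure that his sequence-matched basis includes glycine as well as myo-inositol, with a range extending to 4.2 ppm. The two overlap, and glycine, a major spinal neurotransmitter, probably provides most of this signal. Leaving it out risks inflating myo-inositol.

Question 2. The evidence for this comes from one model at one stage. How can he check it himself?

He can fit both regions with and without glycine, then inspect the residuals between 3.45 and 3.65 ppm. Including it should clearly help in the cord but make little difference in the hippocampus, which contains far less.

Question 3. Suppose glycine/creatine rises, while most myo-inositol estimates miss a Cramér-Rao cutoff of about 15%. What may he conclude?

Provided creatine is stable against water, he may infer altered amino acid metabolism accompanying neuroinflammation. He should give the numbers passing in each group and call the myo-inositol change undetermined, since it could also have risen. Showing gliosis would take separate evidence, such as astrocyte and microglial stains.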